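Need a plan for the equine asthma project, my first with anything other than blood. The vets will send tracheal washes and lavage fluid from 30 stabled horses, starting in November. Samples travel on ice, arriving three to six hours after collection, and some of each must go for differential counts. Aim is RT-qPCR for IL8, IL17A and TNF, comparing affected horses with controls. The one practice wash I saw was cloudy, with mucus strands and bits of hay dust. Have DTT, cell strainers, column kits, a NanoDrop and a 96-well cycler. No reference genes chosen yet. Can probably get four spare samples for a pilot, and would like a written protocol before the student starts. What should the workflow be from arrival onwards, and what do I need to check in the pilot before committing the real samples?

I'd make lavage your main sample and analyse washes separately, since their mucus and cell mix differ.

On arrival, record transit time and reserve the differential aliquot before straining or adding DTT. Keep the rest cold. Strain lavage at 70 µm, count, and spin at 400 g for 10 minutes at 4 °C. For washes, first rock with an equal volume of fresh 0.1% DTT for 15 minutes at room temperature, then dilute in cold PBS, strain and spin.

Lyse up to three million cells in 350 µL kit buffer with 40 mM DTT, homogenise through a needle and freeze at −80 °C, keeping a spare. Extract in mixed case and control batches with on-column DNase, then reverse transcribe equal inputs, around 200 ng.

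In the pilot, process split samples at three and six hours, and washes with and without DTT. Look for normalised results within about half a cycle, A260/280 near 2, clean no-RT controls and 90 to 110% efficiency with equine assays. Borrow a TapeStation to check integrity, though bacterial RNA can skew its score. If delay matters, ask the vets to pellet and stabilise cells locally.

Also run a no-RT 16S PCR with a water control, since bacteria surviving lysis can leave DNA that inflates NanoDrop readings. If positive, try breaking them first: vortex a million cells in RLT Plus with mixed 0.5 and 1.0 mm ceramic beads for 5 minutes, spin, then use RNeasy Plus with its gDNA eliminator column instead of DNase. This sputum method needs checking on split equine samples.

Screen GAPDH, SDHA, HPRT1 and RPL32, confirming the best two or three across both study groups. Above all, check that IL17A is detectable in controls, as it is often scarce. If it runs beyond Ct 35, increase input.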